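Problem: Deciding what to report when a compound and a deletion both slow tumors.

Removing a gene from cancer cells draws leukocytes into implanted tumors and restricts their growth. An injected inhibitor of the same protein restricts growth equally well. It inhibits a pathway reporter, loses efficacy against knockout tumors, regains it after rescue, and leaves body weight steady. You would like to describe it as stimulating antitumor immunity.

Test that claim directly. An injected drug also reaches immune cells, so it can pass all these controls while lowering infiltration and slowing growth by another route. Count CD45+ cells per milligram around treatment day five. With acriflavine, which can harm dividing cells, expect to lose about half. Then divide mean tumor volume by its control for both drug and deletion, in normal and Rag2-deficient mice. A ratio that stays equally low means T and B cells are unnecessary. Require matching immune dependence and direction of infiltration. Findings are sparse and mixed, so check your own model.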